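To identify antibodies aimed at a bare patch in the sugar coat of HIV's envelope, immunologists restore a missing sugar and see which antibodies stop working. One commonly used mutation also defeats antibodies against an adjoining site, so the patch gets credit for both groups.

Cell biologists likewise test whether the protein TKS5 needs lipids to reach endosomes by changing two residues. One change removes lipid binding, but the other breaks a protein association that matters more. In both cases, an alteration with two effects inflates the importance of the intended one.

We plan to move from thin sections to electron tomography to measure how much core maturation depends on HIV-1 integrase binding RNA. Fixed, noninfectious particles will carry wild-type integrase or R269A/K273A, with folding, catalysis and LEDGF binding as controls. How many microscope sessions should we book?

The booking depends on whether this single mutant isolates a single function. RNA corresponds to the bare patch or the lipid, and the overlooked casualty is the host protein INI1/SMARCB1. It needs the same C-terminal residues, and R269A/K273A impairs both interactions about equally. None of the listed controls detects that, so extra tomograms would only add precision to a defect credited too readily to RNA. Before booking:

1. Purify His-SUMO-tagged INI1 residues 183–304.
2. Measure binding of the GST-tagged integrase C-terminal domain to this fragment and to biotinylated TAR RNA in parallel Alpha assays, below saturation, at about 100 mM NaCl.
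3. Include W235F, which retains both interactions, and W235E, which loses both.
4. If both fall for your mutant, as expected, book only enough sessions to establish whether the shared surface matters.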